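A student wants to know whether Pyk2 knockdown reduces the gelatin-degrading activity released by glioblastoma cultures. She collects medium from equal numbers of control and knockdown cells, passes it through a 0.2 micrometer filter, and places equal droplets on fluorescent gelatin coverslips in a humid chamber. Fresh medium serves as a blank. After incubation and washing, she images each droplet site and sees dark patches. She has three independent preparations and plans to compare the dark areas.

**1. Apply one intensity threshold to every sample. How should she choose it, and what should she calculate?**

She should choose a value that separates intact gelatin from clear digestion in images taken with identical settings. For each site, percent degradation equals 100 times the dark area divided by the measured area. She then subtracts the blank and compares the groups, treating each independent preparation as a replicate.

**2. When would dark area give a misleading picture of a knockdown?**

It can mislead when cells grow directly on the coating and the knockdown changes how they grip or pull. They may tear gelatin away, leaving sharp gaps next to bright folds, even though control cells do not. Counting those gaps can conceal or reverse an inhibition, so they must be outlined and scored separately before thresholding.

**3. Does her experiment need that separate scoring?**

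No. Only filtered medium touched these coverslips, so no cells were there to pull on them. The blank accounts for loss caused by medium and washing. She can threshold as planned and read a smaller dark area as less released degrading activity.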